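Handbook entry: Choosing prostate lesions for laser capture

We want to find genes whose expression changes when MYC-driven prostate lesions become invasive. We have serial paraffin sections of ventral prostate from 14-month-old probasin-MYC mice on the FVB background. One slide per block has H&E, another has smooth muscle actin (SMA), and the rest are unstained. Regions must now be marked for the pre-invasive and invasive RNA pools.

1. Stain a neighboring section for keratin 5 or p63 before marking anything. Cribriform prostatic intraepithelial neoplasia (PIN) often sheds nearly all its muscle while keeping basal cells, so selecting by SMA would contaminate the invasive pool and blur expression differences.
2. Check that benign glands stain, because a failed reaction mimics basal cell loss.
3. Assign lesions with basal cells and no stromal entry to the pre-invasive pool. They are still in situ, however little SMA remains.
4. Reserve the invasive pool for glands that infiltrate stroma or fat and have no basal cells. Verify this at a second level, since one section can miss sparse survivors.
5. Collect small buds entering stroma through SMA gaps separately as apparent microinvasion, noting their basal status. Search around cribriform glands, where they originate. Accept modest nucleoli, because these buds are less atypical than PIN.
6. Do not select by Nkx3.1 loss or stronger MYC, since both trends can reverse around early invasion.

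These criteria have no established error rate. Classify a few blocks with and without basal staining, then fix the rules before capture.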